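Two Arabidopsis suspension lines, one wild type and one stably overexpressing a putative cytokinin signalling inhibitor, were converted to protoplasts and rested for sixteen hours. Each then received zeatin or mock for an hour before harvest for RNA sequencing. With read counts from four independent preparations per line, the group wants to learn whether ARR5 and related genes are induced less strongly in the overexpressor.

These counts come from native transcripts, which stay inducible after an overnight rest. Starting at six hours and supplying ARR2 are remedies for transfected luciferase reporters, whose weak response gets buried under rising basal light. No reporter protein is measured here, so analyse as usual. Expected counts equal a library size factor times relative abundance, which makes fold changes additive on a log scale. Fit a negative binomial model with line, treatment and their interaction, controlling the false discovery rate. The interaction estimates log induction in the overexpressor minus that in wild type, so negative values indicate weaker induction.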